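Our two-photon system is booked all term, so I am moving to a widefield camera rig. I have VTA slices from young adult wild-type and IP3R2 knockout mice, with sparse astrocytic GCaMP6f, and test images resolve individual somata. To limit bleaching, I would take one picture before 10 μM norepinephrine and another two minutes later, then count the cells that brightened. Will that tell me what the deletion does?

You will need continuous movies, so lower the illumination instead. A snapshot can catch an oscillating wild-type cell in a trough. Meanwhile, most knockout somata may remain steadily lit at around a third of the wild-type maximum. Your counts could conceal or even reverse the difference.

Devote the first session to controls. Practically every wild-type soma can react to 10 μM, yet in other hands even 40 μM may fail, and the cause is unknown. Proceed to knockouts only once you see reliable responses. Hippocampal astrocytes offer a positive control if you do not.

Mark somata before stimulation, record baselines, and film a three-minute application in TTX. Subtract background, then normalize as (F − F0)/F0 with a constant pre-drug F0. Align slices to when the full image exceeds its baseline mean by two standard deviations. Over the ensuing minute, compare each genotype's peak, area and trace shape.

The one-third figure is provisional, and out-of-focus light could shift it, so establish your own ratio with matched camera settings.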